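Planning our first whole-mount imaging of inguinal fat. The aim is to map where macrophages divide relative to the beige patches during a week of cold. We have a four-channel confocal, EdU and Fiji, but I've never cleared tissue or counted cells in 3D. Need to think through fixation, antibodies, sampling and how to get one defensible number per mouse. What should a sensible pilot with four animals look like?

I'd use the pilot to establish cell identity, staining and counting. F4/80 also marks monocyte-derived dendritic cells, and in cold brown fat dendritic cells probably account for most immune cell division. Inguinal fat may differ, so check before mapping. I'd use three cold mice and one room-temperature control, collected at day 3 or 4, when proliferation should be active and patches are emerging, then add days 1 and 7 in the main study.

- I'd inject EdU at 50 mg/kg intraperitoneally three hours before collection. Week-long labelling would include recruited monocytes that divided in the marrow. Gut makes a good positive control.
- After PBS perfusion, I'd fix one pad flat in 4% PFA overnight at 4°C and cut 1 mm slices, using the lymph node as a landmark. Part of the second supplies antibody tests and secondary-only controls.
- I'd digest the rest, minus the node, for flow. After excluding eosinophils and monocytes, I'd check whether EdU+ F4/80+ cells are CD64+ MerTK+ macrophages or, among the remainder, CD11c+ MHCII+ dendritic cells.
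- The channels would be DAPI, UCP1 in 488, MerTK in 568 (checked against CD64 on sections) and EdU in 647. I'd do the click reaction first, then try rabbit anti-UCP1 and goat anti-MerTK at 1:200 for three days, with two days in secondaries.
- For clearing, I'd follow Adipo-Clear's methanol and dichloromethane delipidation before staining, then dehydrate and finish in ethyl cinnamate. Antibodies need testing on methanol-treated sections first. F4/80 and CD68 are backups, but I'd report those counts as marker-positive myeloid cells. If clearing disappoints, the outer 50 to 100 µm of uncleared pieces is usable.
- I'd map three evenly spaced slices at low power, then take four systematically placed stacks per slice at 20x, about 100 µm deep in 2 µm steps, avoiding the node. Working distance and solvent compatibility need checking beforehand.
- In Fiji, I'd segment nuclei with 3D ImageJ Suite and measure distances to a UCP1 mask. Blinded manual checks in orthogonal views matter because a neighbour's EdU-positive nucleus is easily assigned to a macrophage.

My number per mouse would be the percentage of macrophages that are EdU-positive within 50 µm of a patch minus the percentage farther away, pooling stacks and fixing that distance beforehand. At 2% labelling, 1,000 macrophages per zone yields only 20 positives, so the pilot counts will set how much imaging the real study needs.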